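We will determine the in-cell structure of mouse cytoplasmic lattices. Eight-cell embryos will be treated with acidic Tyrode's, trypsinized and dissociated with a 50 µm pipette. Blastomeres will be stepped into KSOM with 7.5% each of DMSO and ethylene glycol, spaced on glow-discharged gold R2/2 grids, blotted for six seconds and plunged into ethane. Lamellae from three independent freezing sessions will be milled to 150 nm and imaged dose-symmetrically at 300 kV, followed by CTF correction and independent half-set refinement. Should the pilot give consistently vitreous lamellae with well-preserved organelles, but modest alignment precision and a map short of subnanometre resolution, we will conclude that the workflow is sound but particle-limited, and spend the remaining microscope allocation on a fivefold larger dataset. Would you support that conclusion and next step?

What the alignment has to work with is the small difference in electron scattering between lattice protein and its surroundings, so I want to know what could be weakening that difference. Thickness is an unlikely culprit at 150 nm and 300 kV, although milling will damage the surfaces. Crystalline ice is excluded by the stated outcome. Acidic Tyrode's and trypsin act mainly outside the cell, and intact organelles argue against gross injury.

The cryoprotectants are harder to dismiss. DMSO and ethylene glycol both enter cells, and at 15% combined they raise the scattering of the solvent towards that of protein. They may also increase beam-induced bubbling or perturb the lattice osmotically. The contrast loss may be modest, but it affects every particle in an already crowded cytoplasm. Membranes would remain conspicuous and vitrification would improve, so I would expect glassy lamellae, handsome organelles, mediocre alignments and a disappointing map. That is exactly the pilot result being attributed to particle number.

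Would more data help regardless? Extra particles reduce noise and improve the reference, but they add no signal to each individual subtomogram. If weak signal or flexibility limits alignment, a fivefold dataset could largely reproduce the same blur. Three freezing sessions cannot distinguish these explanations because they share one medium, and half-set agreement measures resolution without identifying what limits it. A true shortage should instead show resolution improving steadily as particles are added.

I would not support the conclusion yet. I am fairly confident that the pilot cannot establish it, though less sure that cryoprotectant is the main limitation. Before committing the allocation, I would refine nested subsets of the pilot independently and check whether inverse squared resolution against log particle number extrapolates to the target. I would also collect a small batch with reduced or no permeating cryoprotectant, comparing vitreous lamellae at matched thickness, dose and particle count. I would scale up only a preparation whose trend makes subnanometre resolution plausible.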